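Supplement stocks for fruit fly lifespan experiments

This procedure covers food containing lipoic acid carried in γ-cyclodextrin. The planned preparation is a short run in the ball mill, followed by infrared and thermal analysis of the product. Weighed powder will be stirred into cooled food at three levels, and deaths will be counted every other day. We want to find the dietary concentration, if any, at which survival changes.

1. Measure drug content just before preparing food. With hydroxypropyl-β-cyclodextrin, milling can leave lipoic acid short by something like a third, and thermal and infrared results do not reveal it. This is not established for γ-cyclodextrin, so check for it here.
2. Dissolve several portions completely and run C8 HPLC at 215 nm. Include an unmilled mixture, dissolved whole, and correct the method unless it gives about 100%.
3. Accept nominal loading and keep the mill if every portion gives about 100%.
4. For low or uneven results, total the drug in the whole weighed batch and a thorough methanol wash of the jar and balls. Low powder content alone cannot distinguish sticking from breakdown.
5. When that sum equals the input, the drug has survived. Mix the powder until uniform and calculate food additions from its measured content.
6. When much is missing, suspect breakdown and move to spray-drying, which preserves the drug with the hydroxypropyl carrier. Assay that product too, store it in the dark, and dose from the verified content.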